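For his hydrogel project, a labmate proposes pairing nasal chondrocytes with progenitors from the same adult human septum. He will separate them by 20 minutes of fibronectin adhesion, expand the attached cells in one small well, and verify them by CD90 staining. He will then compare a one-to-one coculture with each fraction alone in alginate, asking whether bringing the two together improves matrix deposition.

The design lacks its most useful group, which is digest that was never separated. Close to half of septal cells attach, so his one-to-one mixture roughly rebuilds what he started with. Over three weeks in alginate with no chondrogenic additives, neither the fractions nor their mixtures surpass unsorted cells in glycosaminoglycan content. Whether growth factors change that remains unsettled, and laboratories have had different outcomes with selection, so he should include unsorted gels for every donor.

One small well may also be too little. He should count attachment on fibronectin, with BSA as a background control. If it is high, he can provisionally allow space for 55% of the digest, within 35–70%, and adjust from experience.

CD90 will verify nothing about enrichment, because all the cultures become largely positive by first passage. He should add collagen I and II measurements, since contradictory evidence leaves room for real differences between fractions.

He should build his gels from unsorted cells unless separating and remixing gives him more matrix.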